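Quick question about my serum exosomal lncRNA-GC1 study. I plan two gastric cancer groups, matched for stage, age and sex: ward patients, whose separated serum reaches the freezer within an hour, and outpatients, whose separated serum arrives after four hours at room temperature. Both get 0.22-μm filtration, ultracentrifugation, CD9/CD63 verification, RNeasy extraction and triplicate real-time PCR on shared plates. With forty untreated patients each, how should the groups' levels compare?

Since handling differs systematically between your groups, it helps to follow the RNA through those extra three hours. Serum is rich in ribonucleases, and a naked transcript would be attacked within seconds to minutes, well before either group's tubes reached the freezer. The molecules you are measuring sit inside vesicles, behind a lipid bilayer that those enzymes cannot cross. Four hours at room temperature does little to that barrier. To shift the result by even one PCR cycle, half the protected target would have to disappear during the extra wait, which is unlikely, especially as PCR needs only a short stretch intact.

The vesicles could also acquire new company while waiting, because platelets and blood cells keep shedding material in unseparated blood. Your serum is already separated, however, so that source has largely gone. With comparable clotting and spinning, there should be little further release in either group.

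Next the vesicle is frozen, thawed, filtered and pelleted. Some will be lost or ruptured, and repeated thawing could increase that loss, but nothing in your plan gives one group extra cycles. Both go through the same isolation, and when the membrane finally dissolves in the RNeasy lysis buffer, guanidinium inactivates the ribonucleases at the same time. The RNA is therefore protected for essentially the whole journey.

I would expect the two groups to have similar lncRNA-GC1 levels, with broadly overlapping distributions and no meaningful reduction in the outpatients. They are untreated and matched for stage, age and sex, and any effect of the four-hour wait should be small beside the variation between patients. Your plan is reasonable as it stands.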